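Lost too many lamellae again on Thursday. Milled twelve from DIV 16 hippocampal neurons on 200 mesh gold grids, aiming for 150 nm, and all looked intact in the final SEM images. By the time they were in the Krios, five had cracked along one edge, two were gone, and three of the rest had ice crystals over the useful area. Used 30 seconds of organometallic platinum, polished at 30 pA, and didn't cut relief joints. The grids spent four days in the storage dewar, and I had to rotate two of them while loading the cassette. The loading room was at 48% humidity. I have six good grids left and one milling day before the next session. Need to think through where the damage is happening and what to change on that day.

All twelve were intact at the last SEM image, so the likeliest cause is grid flexing during handling, with no relief joints to absorb it. Edge cracks fit that. The crystals are probably frost from loading at 48% humidity or from dirty nitrogen. First I'll map the losses by grid. If they cluster on the two I rotated, handling is the main problem, and if they're spread evenly, built-in stress is more likely.

On milling day I'll cut relief joints on both sides, about 0.5 µm wide and a few microns from each lamella, before rough milling. I'll keep widths to 8 to 10 µm and aim for 180 to 200 nm thickness. The 30 pA polish can stay, as can the platinum unless the final images show eroded front edges. I'll check the clips and mark the autogrid rims beforehand so that each goes into the cassette correctly first time.

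For the ice, I need fresh nitrogen, dry tools for each grid, a mask and the shortest possible open time, ideally with a dehumidifier running overnight to get below 30%. I'll also mill as close to the session as possible.

I'll spread twelve or so lamellae over four grids and keep two in reserve. If the Krios has room, they can go straight into the autoloader.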